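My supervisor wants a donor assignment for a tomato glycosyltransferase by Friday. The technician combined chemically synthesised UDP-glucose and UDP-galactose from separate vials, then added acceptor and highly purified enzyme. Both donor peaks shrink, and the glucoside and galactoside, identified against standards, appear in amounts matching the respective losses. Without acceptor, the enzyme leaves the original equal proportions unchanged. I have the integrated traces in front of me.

Shared depletion misleads when an epimerase used to prepare the donors survives filtration and feeds one into the other. These donors came from separate chemical syntheses, so that source of activity does not exist. Their equal proportions, well away from epimerase equilibrium, also hold steady with the enzyme preparation present, and each donor's loss is matched by its own glycoside.

I can take the traces at face value. I will calculate the conversion of each donor and write that the transferase uses both UDP-glucose and UDP-galactose.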